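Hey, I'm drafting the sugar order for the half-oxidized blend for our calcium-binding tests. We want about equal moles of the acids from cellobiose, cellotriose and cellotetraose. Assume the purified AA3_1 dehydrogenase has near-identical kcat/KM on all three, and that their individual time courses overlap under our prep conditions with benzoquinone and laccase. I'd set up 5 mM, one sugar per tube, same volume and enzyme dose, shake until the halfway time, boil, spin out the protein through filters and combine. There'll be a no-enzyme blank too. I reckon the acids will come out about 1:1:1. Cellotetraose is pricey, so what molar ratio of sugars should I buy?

What sets the amount of each acid? The dehydrogenase oxidizes the reducing end, and each sugar has just one. So one mole of oxidized sugar gives one mole of lactone, which opens to the acid. Chain length doesn't change that count.

Could one sugar hold back another? In a shared pot they would compete for the enzyme. Here each has its own tube. Could saturation matter at 5 mM? Equal kcat/KM alone wouldn't guarantee equal rates. But you also specify overlapping time courses under the prep conditions, and that settles it.

What does each reaction do to its tube as it runs? It makes acid, and the laccase draws down oxygen while recycling the benzoquinone. Either change could slow turnover. Would that skew the blend? I don't see how. Equal conversion means the same acid load and oxygen demand in each tube. Those effects, and any product inhibition, are already built into the matching curves.

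What about the workup? The enzyme will run briefly as the tubes heat, but equal volumes should overshoot about equally. A short boil at mild pH should leave the glycosidic bonds intact, and it helps open the lactones. All three products are small and soluble, so I expect them to pass a protein filter similarly. Does the leftover sugar matter? It stays in the blend, as you intend. With the enzyme inactivated and removed before pooling, it shouldn't react further.

So I'm confident the acids should come out near 1:1:1. Each tube should hold about 2.5 mM acid, giving about 0.83 mM of each after mixing. What does that mean by weight? The molar masses are about 342, 504 and 667 g/mol.

Buy cellobiose, cellotriose and cellotetraose at a 1:1:1 molar ratio, roughly 1:1.47:1.95 by mass, with enough for the blank. Run the prep as drafted.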